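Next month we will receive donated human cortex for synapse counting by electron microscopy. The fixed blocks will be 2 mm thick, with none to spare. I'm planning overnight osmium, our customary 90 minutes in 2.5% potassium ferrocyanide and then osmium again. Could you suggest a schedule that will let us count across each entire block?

Ninety minutes of ferrocyanide can leave gradients that would compromise your counts. Although this bath removes osmium from the surface inward and can destroy tissue after very long exposure, about 22 hours followed by more osmium can stain evenly.

Use a validated 2 mm protocol. One runs 22 hours in 2% OsO4, four 30-minute rinses, 22 hours in 2.5% ferrocyanide and 6 hours in 2% OsO4, all in 0.15 M cacodylate at room temperature. Keep those times without rescaling or capping them, then complete every remaining step of that protocol.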